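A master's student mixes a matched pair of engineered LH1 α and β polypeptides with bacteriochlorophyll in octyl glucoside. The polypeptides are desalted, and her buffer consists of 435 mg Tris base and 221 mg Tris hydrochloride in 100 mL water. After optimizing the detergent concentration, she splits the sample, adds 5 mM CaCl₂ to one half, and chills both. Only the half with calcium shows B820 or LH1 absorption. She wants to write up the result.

**1. When can a comparison like this exaggerate the need for calcium?**

It can do so when the buffer carries enough ions to suppress assembly that is already weak. A marginally stable engineered pair may lose all detectable calcium-free assembly at an ionic strength of about 0.06 M, which Tris with 50 mM NaCl reaches. Calcium then looks essential even if it merely helps.

**2. Does that concern apply to her samples?**

No, it does not. Her recipe supplies about 0.014 M each of protonated Tris and chloride, so I = ½Σcz² = ½(0.014 + 0.014) = 0.014 M, where c is molarity and z is charge. Tris base and octyl glucoside are uncharged, and the polypeptides were desalted. Her calcium-free half was already tested at low ionic strength, so she has no reason to change buffers.

**3. What should she write?**

She should compare B820 and LH1 with free pigment as usual and take the spectra at face value. Her report should give the conditions and state that the pair assembled with 5 mM CaCl₂, whereas no assembly was detected without it.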